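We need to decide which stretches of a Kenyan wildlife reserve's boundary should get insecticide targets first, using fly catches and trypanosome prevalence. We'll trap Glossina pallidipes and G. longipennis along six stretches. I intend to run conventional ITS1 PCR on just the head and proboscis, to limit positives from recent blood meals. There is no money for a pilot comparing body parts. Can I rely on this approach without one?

Yes. Head-plus-proboscis extracts work for detecting Trypanosoma vivax, T. congolense and T. brucei in Kenyan flies of both your species, with the assay you intend to use. They are the sample to choose for a prevalence survey when a paired comparison is out of reach.

Your reasoning also fits the way the flies feed. Expect an infected meal to show for up to about a day in the head and eight days in the abdomen, while meals come about three or more days apart. With whole flies, a stretch where tsetse often bite infected wildlife could look worse partly on the strength of swallowed parasites. Heads should lessen that contribution without abolishing it, an advantage that rests on bench experience rather than formal validation.

Use the same trap type, effort and season on all six stretches. For every fly, write down the site, species, sex, wing-fray age and whether blood is visible, then hold it in 95% ethanol at 4 °C.

In the laboratory, take off the head with the proboscis attached. Change the blade and dish for each specimen, and stand the forceps in 10% bleach for longer than three minutes before rinsing and reusing them. Keep the abdomens in storage. Freeze each head in its tube in liquid nitrogen, crush it and recover the DNA from a column in 60 µL.

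Set up 10 µL reactions containing 20–200 ng of DNA, and run 35 cycles with a 58 °C annealing step. Look for T. vivax at around 250 bp, T. brucei at around 480 bp and T. congolense between 600 and 700 bp. Send examples of each band for sequencing, and accept a negative only when the extract amplifies with tsetse primers.

For each stretch and fly species, multiply flies per trap per day by the fraction of heads that test positive. Sum over the two species, label the result "flies with trypanosome DNA detected per trap per day", and use it to set the order for placing targets.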